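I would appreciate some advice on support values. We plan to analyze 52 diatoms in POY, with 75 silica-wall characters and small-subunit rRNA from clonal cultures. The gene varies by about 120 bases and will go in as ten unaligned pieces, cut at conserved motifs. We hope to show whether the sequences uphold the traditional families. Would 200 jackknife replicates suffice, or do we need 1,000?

Each replicate would let the wall characters influence how the sequences are aligned. Repetition measures how consistently a procedure gives an answer, and cannot expose a preference built into every repeat. If bases slide to fit families originally defined by their walls, you could obtain high support while concealing molecular evidence against those families. Arthropod rRNA can behave this way, and I would suspect it in diatoms until checked.

First anchor the sites that secondary structure shows to be homologous, loading them as prealigned with equal costs and gaps as a fifth state. Leave only the ambiguous regions for optimization, each separately, and keep insertions from different helices apart. Compare constrained and unconstrained combined trees with the molecular tree, watching for strong clades that vanish as the implied alignment changes.

Then report Bremer support for the constrained analysis. Resampling under direct optimization draws whole fragments, so neither 200 nor 1,000 replicates would be comparable with a site jackknife. If you want that familiar measure too, calculate it from the fixed sites alone.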